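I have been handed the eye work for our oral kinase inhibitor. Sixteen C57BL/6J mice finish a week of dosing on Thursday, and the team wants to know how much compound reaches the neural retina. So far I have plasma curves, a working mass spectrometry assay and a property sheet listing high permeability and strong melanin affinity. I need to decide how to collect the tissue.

Retinal values come from tissue peeled off pigment epithelium and choroid, and fresh peeling brings pigment along. If those layers are a hundred times richer in drug, 1% carryover doubles my answer. I'll sample the ocular fluids before enucleating, then firm each eye in 10% neutral buffered formalin for 90 minutes before peeling. Drug loss should be modest, but the timing and limited evidence come from rats. I'll first check separation histologically and compare drug in fixed and fresh fellow eyes, keeping retina, pigmented layers and sclera together in both.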